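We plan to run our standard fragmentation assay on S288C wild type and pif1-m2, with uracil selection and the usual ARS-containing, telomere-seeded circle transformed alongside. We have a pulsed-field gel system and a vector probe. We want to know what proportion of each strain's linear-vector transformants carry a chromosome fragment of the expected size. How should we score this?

A comparison of proportions is vulnerable if the divisor shifts for an unrelated reason. Dividing urine signals by overall urine concentration, for example, turns constant background into a rise after drinking. Your circle invites that concern: it can yield no pif1-m2 colonies despite needing no repair, probably because of its seed. Measuring repair efficiency would therefore require a seed-free control in both strains.

But the circle can only distort a calculation that includes it, and your denominator is the number of linear-vector transformants examined. Even an empty control plate leaves that untouched, so run the assay as usual. Pick transformants at random from independent transformations, separate their chromosomes, and probe for the vector. For each strain, divide the number with the expected fragment by the number analysed, and give a binomial confidence interval.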